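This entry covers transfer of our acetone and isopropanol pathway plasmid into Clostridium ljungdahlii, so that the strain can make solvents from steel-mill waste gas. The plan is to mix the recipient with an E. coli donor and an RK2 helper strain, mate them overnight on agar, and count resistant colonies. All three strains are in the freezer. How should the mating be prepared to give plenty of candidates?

1. Pour rich, antibiotic-free plates about two weeks before mating. Fresh agar, even at two days old, gives fewer transconjugants from the same cells.
2. Have the plates well dried and anaerobic before use. Dry agar probably helps by soaking up liquid and holding the partners together.
3. Concentrate the mixed cells and spread about 100 µL per plate. Spreading those cells in 1 mL loses yield even on aged agar, so use the old plates and the small volume together.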